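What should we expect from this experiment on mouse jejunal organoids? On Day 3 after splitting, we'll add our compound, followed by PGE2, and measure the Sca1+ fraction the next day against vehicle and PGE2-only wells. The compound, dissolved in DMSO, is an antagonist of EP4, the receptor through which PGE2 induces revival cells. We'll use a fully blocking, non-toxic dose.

Toxicity could mimic inhibition, but your dose avoids that. Testing in quiet cultures does raise another question, since easy conditions can hide real effects. A defective DNA repair protein, for instance, can pass as normal until the buffer is made saltier. In organoids, melatonin enhances PGE2 from Day 1 but not Day 3, probably because it needs the YAP activity of the first 72 hours, even though PGE2 alone works throughout.

For that to mislead you, your compound would have to depend on the fading passaging signal. Yours blocks a signal that you supply yourself, and that still works on Day 3. Keep your schedule. Expect PGE2 to raise the Sca1+ fraction and the antagonist to hold it nearer the vehicle level, and read the difference as ordinary receptor blockade.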